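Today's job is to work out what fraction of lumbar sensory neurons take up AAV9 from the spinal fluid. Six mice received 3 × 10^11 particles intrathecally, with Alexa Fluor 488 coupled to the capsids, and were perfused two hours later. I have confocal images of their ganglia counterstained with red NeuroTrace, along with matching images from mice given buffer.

Nissl stains label ribosomal RNA, and that signal can disappear from neurons after weeks of very strong viral reporter expression. In such tissue I would search the green channel for missed neurons and score the damage. These mice, however, were perfused at two hours, and their green signal is dye on incoming capsids. There has been no time for overexpression or for nodules to replace neurons. I will outline nucleated NeuroTrace profiles with green hidden, set one threshold from the buffer controls, and report the percentage positive for each mouse as usual.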